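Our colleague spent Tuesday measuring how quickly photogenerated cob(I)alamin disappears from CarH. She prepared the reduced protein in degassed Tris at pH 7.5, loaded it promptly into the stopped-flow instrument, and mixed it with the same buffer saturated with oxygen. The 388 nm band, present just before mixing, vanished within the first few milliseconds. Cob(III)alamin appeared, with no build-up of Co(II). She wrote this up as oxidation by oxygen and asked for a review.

Her reading is correct. Buffer choice matters when CarH holds Co(I) without oxygen, because the slow conversion to Co(II), taking around an hour in Tris, is slower still in phosphate. Such a lifetime needs a buffer comparison before anyone assigns its cause. Here, however, the second syringe contained oxygenated buffer. Oxygen takes Co(I) to Co(III) in about a millisecond, far too quickly for the slow route to contribute, and phosphate would not rescue it. She should report the result with its conditions, noting that the instrument's dead time limits any rate estimate.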